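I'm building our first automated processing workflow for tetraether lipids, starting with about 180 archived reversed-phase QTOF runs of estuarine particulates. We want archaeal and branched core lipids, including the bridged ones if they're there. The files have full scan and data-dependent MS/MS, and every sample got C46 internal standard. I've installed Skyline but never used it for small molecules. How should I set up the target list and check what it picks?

Build a small retention-time-annotated target list on about ten varied runs, then apply it to all 180. Quantify from MS1 and use MS/MS for identity, since data-dependent sampling is too sparse to integrate.

Switch Skyline to the molecule interface and insert a transition list with name, precursor m/z, adduct, charge and, once known, explicit retention time. Add neutral formulas from a published list so it can calculate isotope patterns. These protonated masses are your anchors:

- The C46 standard is 743.7123.
- GDGT-0 is 1302.3227. Subtract 2.0157 per ring for GDGT-1 to -4, and list crenarchaeol and its isomer at 1292.2444.
- Branched Ia, IIa and IIIa are 1022.0097, 1036.0253 and 1050.0410, each with one- and two-ring forms.
- Bridged GMGT-0 is 1300.3070, and the brGMGTs are 1019.9940, 1034.0097 and 1048.0253.

Include ammonium and sodium adducts, then sum a consistent set. In Transition Settings, select precursor ions, three isotope peaks, centroided data at 10 to 15 ppm and DDA acquisition. For profile data, choose TOF and your actual resolving power.

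Each GMGT shares its formula with a GDGT having one more ring, so give them separate entries with retention windows of roughly 0.5 minutes. Isoprenoid GMGTs elute a few minutes before their unbridged equivalents, but look for brGMGT-1a (1019.9940) first in the minute after Ia. It may give two peaks, so widen its window to cover both if confirmed. Positions may vary with the method, so inspect whole traces before fixing windows, and locate the heavier brGMGTs separately. Then check the picks:

- Adducts should coelute, with consistent mass errors and isotope dot products above about 0.9.
- GMGT spectra should lack the chain-loss fragments seen in comparably strong GDGT spectra. Without good MS/MS or a reference match, call them tentative.
- A peak exactly under a compound 2 Da lighter may be its M+2 isotope, which your QTOF won't resolve. Crenarchaeol posing as GDGT-4 is the classic case.
- Replicate plots of retention time and C46 area will expose wrong picks and bad injections. Process by batch if retention has shifted.

Skyline often integrates noise when a compound is absent, so set a blank-based threshold and inspect every GMGT. Export C46-normalised areas as semiquantitative, reporting unresolved 5- and 6-methyl isomers together.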